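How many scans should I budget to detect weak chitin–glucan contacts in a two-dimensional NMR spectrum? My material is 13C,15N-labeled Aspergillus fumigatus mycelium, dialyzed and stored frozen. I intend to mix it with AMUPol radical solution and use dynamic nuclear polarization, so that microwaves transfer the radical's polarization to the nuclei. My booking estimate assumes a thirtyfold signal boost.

Most people would soak the mycelium, then soak it longer if the signal looked weak. In previously frozen, dialyzed A. fumigatus, neither gives any boost, whereas grinding in the radical solution gives roughly thirtyfold. Since signal-to-noise grows with the square root of scan number, your estimate would fall short about 900-fold.

Grind 5 mg thoroughly for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Then take a short spectrum with microwaves on, and budget your scans from its wall sugar signal at 99–105 ppm.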